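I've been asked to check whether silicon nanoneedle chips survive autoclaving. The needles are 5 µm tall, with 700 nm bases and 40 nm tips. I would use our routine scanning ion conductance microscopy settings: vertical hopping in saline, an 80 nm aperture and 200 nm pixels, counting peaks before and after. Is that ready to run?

These objects offer almost no surface facing the probe. An instrument that advances until its signal crosses a threshold can pass anything that disturbs the signal too little, and record whatever lies behind.

My walls are about 4° from vertical, and the tips are smaller than both aperture and pixel. The current would probably stay above the setpoint until the pipette neared the substrate. I could end up counting nothing on perfectly good chips.

So the plan needs changing, because vertical hopping can miss sharp needles altogether. I'll tilt the pipette and its hopping axis to about 33° above the substrate, so that it faces the walls more directly. Hops must exceed height/sin 33°, or about 9.2 µm. Since the evidence comes from one instrument, I'll first try an untreated array verified by electron microscopy, and inspect it for damage afterward.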